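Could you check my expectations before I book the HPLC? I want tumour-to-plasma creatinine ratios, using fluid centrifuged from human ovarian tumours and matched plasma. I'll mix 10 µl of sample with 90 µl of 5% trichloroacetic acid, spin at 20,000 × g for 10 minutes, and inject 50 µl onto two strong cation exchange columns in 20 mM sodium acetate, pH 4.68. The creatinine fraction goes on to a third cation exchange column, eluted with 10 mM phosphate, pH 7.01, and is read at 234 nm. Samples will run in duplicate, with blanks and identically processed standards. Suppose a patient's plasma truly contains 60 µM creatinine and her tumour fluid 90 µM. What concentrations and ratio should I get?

Acid precipitation removes protein while leaving creatinine in solution, and identically processed standards account for the tenfold dilution. The injected extracts will contain about 6 and 9 µM, which is comfortably measurable at 234 nm.

Could another absorbing compound inflate the peak? It would have to accompany creatinine at both pH 4.68 and pH 7.01. Creatinine, with a pKa near 4.8, goes from partly cationic to essentially neutral between those steps, so an abundant compound is unlikely to track it through both. Urate and trichloroacetate are poorly retained and leave early.

You should get about 60 µM in plasma and 90 µM in tumour fluid, giving a tumour-to-plasma ratio of about 1.5.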